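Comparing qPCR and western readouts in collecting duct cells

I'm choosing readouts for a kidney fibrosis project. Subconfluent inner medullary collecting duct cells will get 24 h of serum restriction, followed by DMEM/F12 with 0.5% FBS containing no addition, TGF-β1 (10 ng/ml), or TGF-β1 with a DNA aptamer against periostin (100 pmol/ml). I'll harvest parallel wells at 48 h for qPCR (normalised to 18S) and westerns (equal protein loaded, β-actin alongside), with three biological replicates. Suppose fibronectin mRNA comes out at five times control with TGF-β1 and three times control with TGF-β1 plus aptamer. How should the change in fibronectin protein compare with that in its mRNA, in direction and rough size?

Fibronectin is secreted and assembled into matrix, so a western of the cell layer measures what has accumulated and stayed there, whereas qPCR measures the transcript present at 48 h. Protein deposited before treatment adds a baseline to every lane, and some new protein escapes into the medium. Both can shrink the fold change. To reverse the ranking, though, the aptamer would have to increase fibronectin translation or retention enough to outweigh a 40% fall in message, and there is little reason to expect that. Two days is ample for protein to respond, and the small contribution from 0.5% serum is shared by all groups.

Protein should therefore follow the mRNA, with TGF-β1 highest, TGF-β1 plus aptamer intermediate and control lowest. Expect changes of similar or somewhat smaller size, roughly two to four times control with TGF-β1 and 1.5 to 2.5 times with aptamer added. Scrape the wells into SDS-containing buffer to recover the deposited matrix, and keep the bands within the linear range.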